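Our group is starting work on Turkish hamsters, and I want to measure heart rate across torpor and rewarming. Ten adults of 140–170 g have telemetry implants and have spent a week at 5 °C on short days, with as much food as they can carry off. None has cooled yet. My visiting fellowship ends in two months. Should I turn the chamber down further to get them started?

Consider food before lowering the temperature, since abundance can delay facultative hibernators. In Syrian hamsters of 115–135 g, three weeks of cold followed by daily rations of 10, 5 and then 3 g shortens the wait from about three months to one. Those amounts and weights are not established for your species, so do not copy them. Complete at least three weeks of acclimation. If they remain active, seek approval for a small, veterinarian-guided pilot with hoards removed, gradual reductions, free water and rescue limits. Check breathing daily, and judge weight loss, onset and repeated unaided rewarming, remembering that underfeeding itself can alter heart rate.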